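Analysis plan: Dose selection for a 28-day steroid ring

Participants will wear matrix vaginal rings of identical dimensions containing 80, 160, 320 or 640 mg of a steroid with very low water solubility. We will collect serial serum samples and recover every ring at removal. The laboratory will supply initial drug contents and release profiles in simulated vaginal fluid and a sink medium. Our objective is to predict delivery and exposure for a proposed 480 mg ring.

We will first establish whether delivery still rises with loading. Vaginal fluid amounts to less than a milliliter and may saturate even as drug is absorbed. Removal of dissolved drug would then limit release, so scaling by sink results or the square root of loading would overstate the higher doses.

1. Individual release will be calculated as initial content minus residual drug. We will suspect a ceiling if aqueous profiles overlap and worn rings remain mostly full, having released much less than under sink conditions. Higher loadings will then provisionally be assigned the same released mass. Confirmation will require a second worn loading, because overlap could reflect the closed vessel alone. Sink testing will remain the batch control.
2. Each sink profile, including samples from the first eight hours, will be described by P(t) = P0 + A(1 − exp(−αt)) + B(1 − exp(−βt)). The burst P0, fast pool A and slow pool B must total the loading.
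3. With the pools fixed, both rate constants will be divided by (1 + γ). We will solve for γ so that day 28 release equals the mean from worn rings. Every loading will receive its own γ. This is the essential modeling choice, since a plateau requires greater slowing at higher loadings.
4. We will regress γ on loading, considering a quadratic, and use the interpolated value to slow the 480 mg sink profile. No predictions will be made outside 80–640 mg.
5. Slowed release rates will drive a population pharmacokinetic model fitted simultaneously to serum levels and individual released amounts. Burst and sustained release will have separate absorption rates, and γ will vary log-normally.
6. We will refit without the 320 mg group and predict it, targeting errors within 10% for both area under the curve and peak concentration.

Support for this approach is limited to one product, saturation has not been measured directly, and peaks may miss the target. Loading will still matter for any ring nearing depletion.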